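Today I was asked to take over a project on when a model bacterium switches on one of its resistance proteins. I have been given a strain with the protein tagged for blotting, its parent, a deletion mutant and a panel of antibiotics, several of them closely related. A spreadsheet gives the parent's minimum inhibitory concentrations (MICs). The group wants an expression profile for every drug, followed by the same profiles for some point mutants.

Each band will come from cells relying on the tagged protein for protection. That protection could be intact for one antibiotic and severalfold weaker for its analogue, so neither the spreadsheet nor a spot check will do.

First I'll measure all three strains' MICs together across the whole panel. Parent divided by tagged tells me what is lost, and tagged divided by deletion tells me what remains. I can tolerate loss provided plenty remains on every drug. My doses will then follow the tagged strain's MICs, and I'll judge its point mutants against it.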